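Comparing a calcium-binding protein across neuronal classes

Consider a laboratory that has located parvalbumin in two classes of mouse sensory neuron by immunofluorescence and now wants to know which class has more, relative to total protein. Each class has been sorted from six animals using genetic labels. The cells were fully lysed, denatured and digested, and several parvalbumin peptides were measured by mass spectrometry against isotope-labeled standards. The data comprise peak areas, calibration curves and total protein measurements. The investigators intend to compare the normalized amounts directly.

The analysis depends on where the numbers come from. When they are staining intensities, even a specific antibody can put cell types in the wrong order, possibly because calcium binding, partner proteins or fixation hide its epitope unevenly. Such rankings need confirmation with an independent antibody. Here, staining served only to locate the protein. The quantities come from peptides in denatured digests and do not depend on an antibody reaching its epitope. The direct comparison is appropriate, and it proceeds as follows.

1. Inspect the peaks. Confirm that each peptide is unique to parvalbumin, elutes with its labeled standard and falls within the quantifiable range of the calibration curve.

2. Calculate the amount of each peptide as (sample peak area / standard peak area) × amount of standard added.

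3. Divide this amount by the mass of total protein in the portion that received the standard. This prevents a class from appearing richer merely because its cells are larger or more were collected.

4. Take the base-two logarithm of each normalized amount and average across peptides, using the same peptides for every sample. Each animal now contributes one value for each neuronal class.

5. Within each animal, subtract the value for the second class from that for the first. Plot the six differences so that the variation among animals is visible.

6. Calculate the mean difference and its 95% confidence interval. With six animals and roughly normal differences, this is mean ± 2.57 × s/√6, where s is the standard deviation of the differences.

7. Raise two to the power of the mean and of each confidence limit to obtain the fold difference and its interval.

Report the result as parvalbumin abundance per unit of total protein, together with the purity of the sorts. It describes the average for each class, and no second antibody is needed to interpret it.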